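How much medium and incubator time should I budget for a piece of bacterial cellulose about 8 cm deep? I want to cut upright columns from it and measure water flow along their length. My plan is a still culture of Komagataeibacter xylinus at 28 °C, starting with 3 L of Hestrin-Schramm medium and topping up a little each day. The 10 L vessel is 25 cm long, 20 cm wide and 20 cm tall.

Budget three months and about 4.5 L of feed, but add one part to the vessel first, or your columns will fall into slices. Daily top-ups as shallow as 1 mm send an unsupported pellicle beneath the surface, and the depth builds up as layers with no bond between them.

At inoculation, clamp a sterile panel of stainless steel mesh exactly at the liquid surface, 6 cm above the floor. The first pellicle will form in the panel, which stops it sinking and lets it thicken as one body. Keep the panel at that level until harvest.

Buy the 1 mm aperture. The finer 0.18 mm grade leaves the cellulose unattached, whereas the coarser 2 mm grade becomes so embedded that removal is harder and costs more material.

Once you see a pellicle, deliver 50 mL onto it daily, which is a 1 mm layer over your 500 cm². Ninety feeds bring the contents to about 15 cm, comfortably below the rim. Expect roughly 8 cm of cellulose by then, peel it from the panel, and cut your columns.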